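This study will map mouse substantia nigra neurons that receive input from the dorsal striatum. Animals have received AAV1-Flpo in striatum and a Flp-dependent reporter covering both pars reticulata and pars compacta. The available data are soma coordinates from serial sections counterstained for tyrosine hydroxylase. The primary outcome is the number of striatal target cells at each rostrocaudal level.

Because AAV1 could also enter nigrostriatal axons, we will first test transport direction. Using equal areas, we will calculate reticulata/(reticulata + compacta) per animal for reporter cells, separately labeled striatal terminals, and cells labeled by striatal FluoroGold. Resemblance to FluoroGold will suggest retrograde uptake, while a strong shift toward the terminals will support transsynaptic spread. Reciprocity alone is not disqualifying, since AAV1-Flpo in rat external pallidum (7 × 10^12 vg/mL) appears to label mainly striatal recipients. However, laboratories report mixed outcomes, so each pathway requires this check.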